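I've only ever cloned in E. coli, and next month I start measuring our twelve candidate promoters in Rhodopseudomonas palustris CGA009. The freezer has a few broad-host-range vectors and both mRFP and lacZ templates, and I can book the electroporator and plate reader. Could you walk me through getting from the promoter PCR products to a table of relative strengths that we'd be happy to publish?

I'd put all twelve promoters in front of mRFP on a gentamicin-resistant pBBR1 vector and report each relative to a reference promoter. Allow six to eight weeks, since colonies take about a week.

1. Choose the growth condition first. mRFP needs oxygen to mature, so it suits aerobic cultures. For anaerobic phototrophic growth, I'd use lacZ with ONPG, spinning out pigmented debris before reading.

2. Assemble in E. coli by Gibson or Golden Gate, with identical ribosome binding sites and junctions, and terminators flanking the cassette to block read-through from the marker. Include a promoterless control and a reference such as the lac promoter, and sequence all fourteen plasmids.

3. CGA009 is naturally quite resistant, so start at 300 µg/mL gentamicin and confirm that it kills wild type under your conditions. The customary kanamycin can work for pBBR1 with mRFP, but with lacZ or another origin, cultures can grow while most cells apparently lack the plasmid.

4. Wash mid-log cells three times in ice-cold 10% glycerol and concentrate about 100-fold. Pulse 50 µL with 100 to 500 ng of plasmid, starting at 2.5 kV, 25 µF and 200 Ω in a 2 mm cuvette. Recover overnight and plate at 30 °C alongside a no-DNA control. If that fails, conjugate from E. coli S17-1.

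5. Restreak, confirm by PCR and freeze three clones per construct.

6. Pilot the reference and promoterless strains, ideally before building the rest, to find the exponential window. Check maintenance in your chosen growth condition by qPCR on total DNA, comparing the marker with a single-copy chromosomal gene such as dxs. A ratio below one means poor maintenance. Then grow all clones in defined medium, such as PM with succinate, from a starting OD660 of 0.05. Use tubes or flasks, since microplates dry out over several days.

7. Read two or three exponential time points in black, clear-bottomed plates, exciting near 580 nm and collecting near 615 nm at fixed gain. Repeat on three separate days, with both controls on every plate.

8. Subtract medium blanks, divide fluorescence by OD, subtract the promoterless value and divide by the similarly corrected reference.

Tabulate the mean, standard deviation across days, replicate number and doubling time, marking promoters indistinguishable from background as below detection. RT-qPCR on a strong, middling and weak promoter makes a convincing check of the ranking.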